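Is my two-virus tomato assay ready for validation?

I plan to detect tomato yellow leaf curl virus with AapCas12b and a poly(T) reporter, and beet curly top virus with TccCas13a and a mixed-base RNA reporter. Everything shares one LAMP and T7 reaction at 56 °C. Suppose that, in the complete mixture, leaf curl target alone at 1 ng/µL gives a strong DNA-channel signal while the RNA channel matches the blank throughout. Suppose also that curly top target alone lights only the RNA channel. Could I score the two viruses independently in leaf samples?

Yes, with those results you could keep the ordinary design and read one virus per channel.

The trouble to watch for with this pair is that activated AapCas12b can cut RNA reporters, the mixed-base one among them. Where that produces a visible signal, a plant carrying only the Cas12b target appears to carry both viruses. Experience varies from lab to lab, so the deciding evidence is each target run alone in your own complete mixture. You describe exactly that, with plenty of leaf curl target, a clearly active Cas12b and an RNA channel at background.

From there, I would proceed as follows.

1. Fix the buffer, temperature, reagent concentrations and reading time at the values used for those controls, since the result applies to those conditions.

2. Set a threshold for each channel using no-target reactions and DNA from healthy leaves.

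3. Run both targets together to confirm that a double infection lights both channels. Include a trace of curly top target with a large excess of leaf curl target, because real infections can be very uneven.

4. Validate your sample preparation by adding known targets to healthy leaf extract, especially if you intend to use crude sap.

5. Put a blank and both single-target controls in each batch. Score the DNA channel as leaf curl, the RNA channel as curly top, and the two together as a mixed infection.

6. Establish channel separation afresh whenever you alter the temperature, buffer or Cas12 enzyme.

You would have no need for a reaction lacking Cas13a, whose purpose is to trace a stray RNA signal. Nor is there a reason to move to HheCas13a and poly(U), which would mean more screening for an enzyme that can fail in one pot. Keep AapCas12b and TccCas13a, and start validating on leaves.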